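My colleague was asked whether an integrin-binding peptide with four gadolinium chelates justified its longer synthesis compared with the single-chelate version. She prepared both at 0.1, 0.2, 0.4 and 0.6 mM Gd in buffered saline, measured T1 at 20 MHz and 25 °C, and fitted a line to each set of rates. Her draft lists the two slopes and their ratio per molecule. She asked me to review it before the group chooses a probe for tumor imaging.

The fits assume that relaxivity is independent of concentration, and a sixfold series is too narrow to establish that. Even a short, soluble peptide chelate can self-associate. The assemblies tumble slowly, and r1 can roughly double between tens of micromolar and a few millimolar. A short stretch of that response still looks linear, with its top points lifting the slope. If this affects only the monomer, the draft understates the tetramer's advantage in a tumor. I recommend the following revision.

First, assay both stocks for Gd and prepare 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as far as they dissolve.

Second, measure replicate blanks and replicate low samples. At the bottom of the series, a 1% error in the rates becomes about 5% in relaxivity, and a biased blank can imitate a trend.

Third, and most importantly, give each sample its own value, r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with times in seconds and c in mM Gd. Plot these against log c with error bars.

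Fourth, retain the linear fit for any compound whose values are constant. For one whose values climb, show the curve, state the concentration beside every quoted number, and take the dilute plateau. If none appears, the lowest reliable value is probably an upper bound.

Fifth, calculate the advantage per molecule as four times the tetramer's dilute r1 divided by the monomer's dilute r1.

Finally, be suspicious if the monomer equals or beats the tetramer per Gd. If possible, measure a concentrated sample across field strengths, where even a slight hump near 40 MHz would support slowly tumbling assemblies.

This explanation rests on relaxation data for a few peptides, without direct sizing, so her compounds may prove constant. Either way, tumor contrast will also depend on binding, clearance, field and temperature.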